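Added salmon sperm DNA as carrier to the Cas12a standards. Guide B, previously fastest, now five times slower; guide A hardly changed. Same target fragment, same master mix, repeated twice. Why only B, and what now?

Most likely, B's seed makes it more prone to delay at decoy sites in the salmon DNA. Cas12a pauses wherever it finds a PAM beside a partial seed match. B may have more such sites, especially if its seed resembles a repeat, but seeds can differ severalfold even with equal numbers, probably in part because some linger longer at each. B can therefore be fastest in buffer yet spend much of its time on the carrier. Compare the first eight spacer bases of the two crRNAs: purine-rich, low-GC seeds tend to be slowed least, and pyrimidine-rich ones, especially those rich in U, most. General inhibition from salt, EDTA or competition with the reporter should have slowed A too.

The other possibility is that B is pairing with single-stranded carrier, since salmon sperm DNA is often sold sheared and denatured, and single strands need no PAM.

I would remake the standards without it, using low-binding tubes and 10 mM Tris, 0.1 mM EDTA and 0.01 to 0.05% Tween 20. About 0.1 mg/mL nuclease-free BSA or 10 to 20 µg/mL linear polyacrylamide is also worth trying. Make the lowest dilutions fresh.

One plate with both guides should settle the cause:

- Run fixed target with no carrier, your current amount, and tenfold and hundredfold less. B should recover as the carrier falls, and you may find a usable level.
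- Let B bind target for 15 to 30 minutes before adding carrier and reporter. Recovery points to interference with finding the target.
- Run carrier without target. Any signal means the carrier is activating the complex or contains nuclease.
- Spike target into the DNA background of your real samples, at the highest load you expect.

That last comparison should decide which guide you keep. If your samples contain little DNA, B with the new diluent is fine. If they are rich in genomic DNA, B may well be slow there too, so make the standards in a matching amount of target-free DNA from that species and use whichever guide is faster there. For any replacement, favour five or more purines in those eight bases, then low GC. This is only a rough rule for AsCas12a, so test candidates in the same background. Should B be essential, try two to four times more complex. Don't quantify B samples against the salmon standards meanwhile, because the slow curve could make them read too high.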